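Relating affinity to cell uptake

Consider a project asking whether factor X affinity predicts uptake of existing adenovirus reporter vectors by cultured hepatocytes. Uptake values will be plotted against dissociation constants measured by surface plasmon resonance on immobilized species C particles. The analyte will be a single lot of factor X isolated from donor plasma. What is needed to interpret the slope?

An error that affects only some vectors can create or conceal a trend, and keeping to one lot does not exclude such an error. Plasma factor X can distort sensor measurements on certain adenovirus types. Reports are scant, leaving the direction and magnitude unknown, and trace factor Xa is only a proposed cause.

Before any regression, prepare inhibited and sham-treated protein. A workable treatment is 125 µM GGACK, an irreversible Xa inhibitor, for 30 minutes on ice. Dialyze the preparations separately at 4°C into HEPES-buffered saline with calcium and magnesium, and remeasure their concentrations. Since the treatment's value and its influence on binding are uncertain, inject each repeatedly over fresh surfaces of every type.

A vector earns its place on the plot when the two preparations give stable, concordant curves that fit a 1:1 model. Stable disagreement leaves its affinity undecided, while poor behavior in both calls for checks of protease activity, aggregation and the surface. If only inhibited protein performs well, remeasure the entire panel with it before estimating the slope.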